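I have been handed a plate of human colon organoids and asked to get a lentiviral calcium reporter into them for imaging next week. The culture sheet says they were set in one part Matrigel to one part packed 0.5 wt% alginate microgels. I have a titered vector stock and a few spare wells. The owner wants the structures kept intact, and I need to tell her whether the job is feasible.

My instinct is to refuse, because set Matrigel stops almost all lentiviral transduction and ordinary alginate has tiny pores. But neither fact predicts delivery through this mixture. Dilute microgels at 1:1 largely remove the barrier, so I can hope for most organoids to turn positive, perhaps approaching nine in ten. I will leave them embedded and add vector to the medium. The evidence covers only one tumor organoid type and reporter, so I will first treat spare wells, keep one vector-free, and count positives after a few days.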